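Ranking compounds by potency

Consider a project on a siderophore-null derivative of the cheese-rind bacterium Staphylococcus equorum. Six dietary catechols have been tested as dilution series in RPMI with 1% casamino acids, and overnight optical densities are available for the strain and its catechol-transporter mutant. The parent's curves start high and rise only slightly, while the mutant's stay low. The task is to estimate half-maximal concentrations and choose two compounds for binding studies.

These curves should not be fitted until their zero point has been checked. Commercial casamino acids can contain catechol-like compounds that deliver iron through catechol transporters. The parent may therefore be nearly satisfied at zero dose, leaving too little response to rank.

Grow washed cells of both strains without test compound, with and without casamino acids, each with and without 20 µM FeCl₃. If the supplement favors the parent and iron closes the gap, suspect a hidden carrier and confirm by complementing the transporter. The evidence comes from only two staphylococcal species, so this check matters.

Next, move to plain RPMI, adding the minimum of purified amino acids if yield is poor even with iron. Chelex treatment is no substitute, because it removes metals and may leave organic ligands. Accept the new medium when both strains grow poorly unaided, both grow with excess iron, and a known catechol rescues only the parent.

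Repeat the dilution series, subtract each strain's blank-corrected zero-dose OD, and fit the gains. Choose among compounds whose gain shrinks in the mutant and returns with complementation.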